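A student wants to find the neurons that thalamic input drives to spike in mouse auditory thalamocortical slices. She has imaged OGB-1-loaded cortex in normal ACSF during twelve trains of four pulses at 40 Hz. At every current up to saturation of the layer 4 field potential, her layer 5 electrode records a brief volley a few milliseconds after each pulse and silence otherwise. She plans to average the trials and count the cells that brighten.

A calcium transient sums spikes too closely spaced for imaging to separate, so roughly, signal = direct spikes + network spikes. When stimulation ignites UP states, which are sustained recurrent bursts, the second term dominates and must be suppressed with high-divalent ACSF. Here, layer 5 falls silent after each volley at every current, so UP states contribute nothing. It follows that she can stay in normal ACSF, average her trials, and count cells whose ΔF/F exceeds three baseline standard deviations. As always, calling them monosynaptic requires patching a subset.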